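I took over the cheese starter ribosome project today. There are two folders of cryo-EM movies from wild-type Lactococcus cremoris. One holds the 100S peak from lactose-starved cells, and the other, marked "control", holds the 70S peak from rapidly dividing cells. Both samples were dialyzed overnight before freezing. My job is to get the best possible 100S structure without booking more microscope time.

My instinct is to skip the control folder, but its label only tells me where those ribosomes ran before dialysis. Lactococci use long-form hibernation promoting factor (HPF), which comes as a dimer. One ribosome could carry it through the gradient and pick up an empty partner later. That explanation is unproven and the evidence is slim, but I could be ignoring a sizable part of my usable particles.

I will therefore open that folder first. In a sample from each folder, I will count dimers (D) and monomers (M) and work out 2D/(2D+M), remembering that this gives pairing on the grid alone. If automatic picking and classification cannot reproduce my annotations, I will pick by hand.

I need to see a repeated 30S–30S contact before I believe the pairs. Then I can classify everything together, tagged by folder, combine the sources if they intermingle, and refine under a soft subunit mask.

I will also rename the folder. A dimer-free control would require cells lacking HPF or its dimerization domain.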